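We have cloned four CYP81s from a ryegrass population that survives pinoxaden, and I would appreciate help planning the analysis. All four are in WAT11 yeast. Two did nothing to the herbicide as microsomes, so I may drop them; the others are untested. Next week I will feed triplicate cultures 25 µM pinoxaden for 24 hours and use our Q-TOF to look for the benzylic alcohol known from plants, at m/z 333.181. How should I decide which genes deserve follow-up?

Keep all four, and make the carboxylic acid at m/z 347.160 your main target. In a day-long culture, oxidation can continue past the benzylic alcohol and leave none to detect. Yeast can reduce the intermediate aldehyde back to alcohol, but material that reaches the acid effectively stays there. Your current search could reject your best gene.

1. Run empty-vector cultures alongside the clones. Feed parallel cultures tralkoxydim to check that each enzyme is functional.

2. Analyze the medium in full scan. Pinoxaden loses its ester, so use 317.186 as the parent ion, and extract 333.181 for the alcohol, 331.165 for the aldehyde and 347.160 for the acid. Inspect weak signals, since the acid peak may be anywhere from a few times to hundreds of times smaller than that of hydroxy-tralkoxydim.

3. Accept the acid only if it exceeds the vector background and its identity holds up by fragmentation or against a standard. Follow up every gene that passes, including either of your microsomal negatives, which may well work in living cells.

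4. Call a clone inactive only after both cultures and microsomes fail. A good tralkoxydim signal does not exclude a false negative for pinoxaden. Where the assays conflict, repeat them at equal doses and measure uptake.

5. Take extra samples at 1, 3 and 6 hours, when the alcohol may still be visible. The evidence for acid dominance covers a narrow range of conditions, so this is a useful check. Also give the alcohol to empty-vector yeast to see whether the host can finish the oxidation.

Report P450-dependent acid as support for methyl hydroxylation. It does not establish which enzyme performs the later steps or which metabolite dominates in ryegrass. To compare specific activities, you will need microsomes with measured P450 content.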